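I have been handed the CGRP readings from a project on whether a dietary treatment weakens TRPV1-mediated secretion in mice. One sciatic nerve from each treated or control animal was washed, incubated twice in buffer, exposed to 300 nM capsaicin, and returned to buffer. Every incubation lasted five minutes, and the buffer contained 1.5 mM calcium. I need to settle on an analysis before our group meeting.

These readings arise when an agonist opens channels on sensory fibres, calcium enters, and vesicles discharge CGRP on top of a small resting output. The increase tracks channel function provided the stimulus has no important second way of causing secretion.

I remember that lidocaine can break that condition. At 10 mM, losing TRPA1 or TRPV1 removes over 90% of its effect. At 30 mM, wild-type release drops and channel-independent release appears, partly from internal calcium stores, so knockouts resemble controls.

Our stimulus, however, was 300 nM capsaicin, which acts selectively through TRPV1 at that concentration. No lidocaine was applied, so I have no reason to repeat the experiment or correct for that extra route.

I will analyse it in the usual way. For each nerve, I will subtract the second buffer fraction from the capsaicin fraction, plot the differences, and compare diets with a Mann–Whitney test. A smaller increase in treated animals would mean weaker TRPV1-mediated secretion. I will make no claim about TRPA1, which this stimulus does not test.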